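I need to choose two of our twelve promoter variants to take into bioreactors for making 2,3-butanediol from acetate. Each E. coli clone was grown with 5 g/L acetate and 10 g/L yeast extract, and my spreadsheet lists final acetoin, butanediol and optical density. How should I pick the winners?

Ranking those titers could select the best users of yeast extract, which can feed production while acetate contributes almost nothing. Subtracting acetate-free controls would probably leave little to rank.

Rescreen in buffered mineral medium with trace metals, vitamins, 5 g/L acetate and a single 0.9 g/L dose of aspartate. Preferably, move the constructs into a host lacking ldhA and adhE, even for aerated cultures. Grow each with and without acetate, and advance the two with the largest difference in acetoin plus butanediol. Aspartate requirements vary, so check the dose in your host.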